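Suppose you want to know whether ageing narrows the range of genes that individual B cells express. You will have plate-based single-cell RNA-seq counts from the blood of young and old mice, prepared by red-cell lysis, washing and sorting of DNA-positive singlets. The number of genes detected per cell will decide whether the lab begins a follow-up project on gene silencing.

1. Why can the usual comparison, detected genes at equal total depth, mislead?

It treats all reads as leukocyte reads. Haemoglobin transcripts can persist in a sizeable minority of these wells, and where abundant they leave fewer reads for detecting other genes. An imbalance between ages could resemble silencing.

2. What should you measure first?

Give every well a score, the average of log(normalised counts per million + 1) for Hba-a1, Hba-a2, Hbb-bs and Hbb-bt. Display it, along with raw globin counts and their proportion of the total, by age, animal and plate. Negligible or rare globin needs only routine filtering.

3. If globin is both common and abundant, how do you decide about the project?

Retain recognisable B cells with adequate non-globin depth, since removing all positives could be costly. Model detected genes against age with and without the score, as its value as a correction is unproven, and repeat in globin-free cells. Start the project if the narrowing holds in all three analyses, and hold off if it disappears.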